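A marker that means one thing under familiar conditions may cover more under others.

In yeast meiosis, release of the protein Cdc14 normally signals that chromosomes are starting to separate. In certain checkpoint mutants it often comes earlier, for unknown reasons, so cells at a preceding stage are scored as separating.

In placental digests, beads against HLA-G collect the intended trophoblast cells along with fragments of the organ's outer layer, through weak marker binding or possibly trapping. The mechanisms need not match: both rules admit more than their labels say.

**Worked case**

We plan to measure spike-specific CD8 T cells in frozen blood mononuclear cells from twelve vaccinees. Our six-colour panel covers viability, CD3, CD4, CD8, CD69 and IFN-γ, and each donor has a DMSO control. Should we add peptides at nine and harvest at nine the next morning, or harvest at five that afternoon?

Both schedules trust one marker to define a population, although changed conditions can widen what it marks. Here IFN-γ is the marker, and prolonged culture is the change. By 24 hours, IFN-γ from specific cells induces production in mucosal-associated invariant T (MAIT), γδ and NK cells, which can outnumber the true responders. CD8+ MAIT cells would inflate the result.

These bystanders raise CD69 and stay quiet in DMSO, so neither safeguard removes them. Harvest at five, since at eight hours the producers are conventional T cells. The longer schedule would require extra colours to exclude TCRγδ+ and Vα7.2+CD161-high cells before gating CD4 and CD8.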